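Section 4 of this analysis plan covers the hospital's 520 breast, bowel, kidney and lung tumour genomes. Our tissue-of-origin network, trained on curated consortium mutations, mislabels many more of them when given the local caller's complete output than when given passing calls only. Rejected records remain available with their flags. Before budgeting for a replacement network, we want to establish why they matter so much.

We will first seek one context-specific artefact, since a repeated error can bias predictions consistently and mislead replacement networks too. We will rank trinucleotide classes by their excess among rejected calls across all four cancers and inspect the leaders for repeats. Each suspect's rejected calls will be deleted separately, with everything else retained, before rescoring. Dividing the accuracy gained by the gain from full filtering gives its share. One artefact can explain around four-fifths, although limited evidence makes confirmation in reserved tumours necessary. Routine predictions will remain fully filtered.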